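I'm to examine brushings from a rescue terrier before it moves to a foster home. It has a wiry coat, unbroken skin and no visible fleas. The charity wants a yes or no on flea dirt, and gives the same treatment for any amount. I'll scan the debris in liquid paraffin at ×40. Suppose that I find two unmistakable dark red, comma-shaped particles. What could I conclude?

This is a hunt for rare objects against a busy background, where some tend to escape notice, probably because they're so small and undistinguished. With dog brushings, that can leave a slide negative when wet paper would show a blood halo. I might well be overlooking other particles here.

But overlooking them can only lower my count. It can't remove the two I've seen, and the treatment is the same for two as for twenty. A paper test couldn't change the decision either, since a characteristic particle counts even when the paper stays blank.

So the slide would be enough. I'd record flea dirt as present and tell the charity to go ahead with treatment, without brushing the dog again.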